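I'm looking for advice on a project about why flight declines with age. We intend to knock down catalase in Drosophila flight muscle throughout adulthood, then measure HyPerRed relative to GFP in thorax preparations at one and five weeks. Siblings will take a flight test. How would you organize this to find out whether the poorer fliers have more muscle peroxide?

Start by finding out whether HyPerRed still works after five weeks without normal catalase. In aging fly neurons with pentose phosphate knockdown, it seems to lose all its fluorescence while controls retain more. That is anecdotal, and your tissue and stress are different, but a similar loss could make poor fliers seem low in peroxide. GFP offers no guarantee, since it may fade too.

First, age a handful of knockdown, control and sensorless flies for five weeks, and inspect their raw red signals at identical settings. Then try 600 µM H2O2 followed by 10 mM pyruvate, looking for a rise and a fall. That works in digitonin-permeabilized larval eye discs and may need adjusting for muscle. Check the one-week flies in the same way.

Hold back siblings for 4-hydroxynonenal staining and muscle histology at week five. The flight test needs only its usual age-matched controls.

If both genotypes clear background and respond, keep your schedule. Otherwise, call the failed preparations unmeasurable, image earlier, and pair late flight scores with the fixed muscle.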